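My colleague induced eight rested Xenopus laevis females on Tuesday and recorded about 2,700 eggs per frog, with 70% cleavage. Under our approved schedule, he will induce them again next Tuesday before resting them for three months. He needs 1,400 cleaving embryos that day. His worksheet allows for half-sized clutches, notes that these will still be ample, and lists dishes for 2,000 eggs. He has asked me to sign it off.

Multiply the cleavage proportion by 0.65 before calculating the dishes. He needs 1,400 / (0.65 × 0.70), or about 3,100 eggs, since 2,000 might give only 900 embryos. He can also drop the halving of clutch size. Rested females induced again a week later lay about as many eggs, and any loss is more likely to be in fertilisability. That loss is less well established than the steady yield, so he should score each clutch early, top up if necessary, and work out his own ratio over several cycles.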